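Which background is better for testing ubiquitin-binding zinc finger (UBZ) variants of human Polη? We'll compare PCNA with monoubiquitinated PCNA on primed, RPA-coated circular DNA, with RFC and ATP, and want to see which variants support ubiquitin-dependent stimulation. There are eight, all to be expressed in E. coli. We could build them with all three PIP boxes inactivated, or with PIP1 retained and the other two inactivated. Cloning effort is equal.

**Best answer:** The first design isolates one contact by stripping away the others, while leaving the partner on the substrate. This is risky wherever the deleted contacts help the enzyme cope with the partner's presence. The remaining contact may then have no way to show its benefit.

In your assay, the loaded clamp probably obstructs the primer end, and the internal PIP boxes overcome that obstacle. With every box gone, even your normal UBZ control would look defective, and you might discard good preparations or score working variants as dead.

Keep PIP1. Polη without any PIP boxes extends less with PCNA or Ub-PCNA than with no clamp, because, whatever the exact mechanism, UBZ stimulation requires at least one box. With PIP1 and a normal UBZ, expect a marginal increase with PCNA and a clearer one with Ub-PCNA.

Start near 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM clamp trimer, for 10 minutes at 30°C. Normalise each variant to its own no-clamp lane, and compare its gain from ubiquitin with that of the PIP1-only parent. If you include the triple mutant as a control, accept it when basal activity is normal and both clamps reduce extension.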